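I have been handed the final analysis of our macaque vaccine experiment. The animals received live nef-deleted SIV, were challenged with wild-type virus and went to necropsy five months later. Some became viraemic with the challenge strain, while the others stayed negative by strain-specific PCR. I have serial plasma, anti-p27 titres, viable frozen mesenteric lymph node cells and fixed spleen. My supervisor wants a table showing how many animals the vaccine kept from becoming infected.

I should look for traces of Nef before counting any animal as uninfected. Virus that entered and was then suppressed could escape PCR, but only the challenge strain could have made the protein our vaccine lacks.

I'll stimulate the node cells with overlapping Nef peptides, leaving out anything the vaccine still encodes, and measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 cells. After subtracting the medium-only percentage, I'll start with a 0.01% cutoff, raising it if events are few or negative controls exceed it. I also need spleen stained for wild-type Nef and scored blind against uninfected, vaccine-only and challenge-only tissue. Even animals with blank sections need the T cell test, because memory can outlast antigen.

My table therefore needs separate columns for overt superinfection, probable controlled or cleared infection, and no evidence of infection. Aviraemic animals with reproducible Nef responses, staining or trace challenge nucleic acid go in the middle. Otherwise negative animals with gaps stay indeterminate.

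The accuracy of this approach is unknown, so I'll check it on vaccinated, unchallenged animals. Traces won't prove ongoing replication, nor will their absence prove sterilising immunity.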